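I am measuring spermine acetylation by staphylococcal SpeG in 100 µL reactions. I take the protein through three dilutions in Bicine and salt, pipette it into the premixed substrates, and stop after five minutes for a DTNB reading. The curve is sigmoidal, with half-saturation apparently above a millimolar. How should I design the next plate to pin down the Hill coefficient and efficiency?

Your enzyme first meets spermine when the clock starts. SpeG has an allosteric polyamine site, and leaving it empty beforehand may explain your sigmoid and cost roughly a thousandfold in apparent efficiency.

Put spermine in all three dilutions, ending with a 40× stock containing 0.4 mM, which contributes 10 µM final. Pre-incubate at each spermine level until waiting longer makes no difference, then trigger with acetyl-CoA. Expect a hyperbola that half-saturates at tens of micromolar. Other conditions may matter too, so retain your original handling in neighboring, otherwise identical wells.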